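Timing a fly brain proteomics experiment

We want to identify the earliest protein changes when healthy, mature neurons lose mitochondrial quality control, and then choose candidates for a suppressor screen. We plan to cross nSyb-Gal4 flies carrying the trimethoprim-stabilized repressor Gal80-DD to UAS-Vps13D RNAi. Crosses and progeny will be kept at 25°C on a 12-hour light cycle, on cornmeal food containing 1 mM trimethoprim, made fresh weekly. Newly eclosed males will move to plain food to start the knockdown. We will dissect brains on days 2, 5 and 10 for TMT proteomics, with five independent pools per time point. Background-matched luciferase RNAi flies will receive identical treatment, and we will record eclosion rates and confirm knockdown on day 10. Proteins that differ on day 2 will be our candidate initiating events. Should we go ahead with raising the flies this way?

Your repressor is stable only while trimethoprim is present, and the flies get trimethoprim by eating. Larvae stop feeding when they wander, and at 25°C they then spend roughly four to five days without food before eclosion. Drug intake therefore ends well before the transfer you are calling day zero.

Some trimethoprim may persist in the pupa, so I can't be sure when repression would fail. But nothing in the plan shows that enough remains in the brain, and nSyb-Gal4 is active during metamorphosis, when neurons are remodelling and forming adult connections. If Gal80-DD decays then, your day 2 brains could have had several days of knockdown during development. You would be comparing neurons that matured short of Vps13D with neurons that matured normally, and the hits could reflect altered wiring or established compensation.

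The luciferase flies take care of trimethoprim's antibiotic effects, the food change and general RNAi activity. They go through the same pupal fast, but early expression of their hairpin should be harmless, so they can't cancel this problem. Fresh food helps only the stages that eat. Normal eclosion would exclude gross lethality, yet flies can emerge with damaged neuronal mitochondria. Knockdown on day 10 would look much the same whether it began in the pupa or the adult, and five pools would just measure the mistimed response precisely.

That is a substantial risk when your whole aim is to find the first events in healthy, mature neurons, and it would carry through into the suppressor screen.

I wouldn't raise them this way. Use tub-Gal80ts, whose repression doesn't depend on feeding, rear at 18°C, and shift to 29°C a few days after eclosion. Warming will change the proteome, so keep the luciferase flies on exactly the same schedule. Before paying for TMT, measure Vps13D in brains just before the shift and over the first few days, to confirm that it starts at control levels and has fallen by your first collection.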